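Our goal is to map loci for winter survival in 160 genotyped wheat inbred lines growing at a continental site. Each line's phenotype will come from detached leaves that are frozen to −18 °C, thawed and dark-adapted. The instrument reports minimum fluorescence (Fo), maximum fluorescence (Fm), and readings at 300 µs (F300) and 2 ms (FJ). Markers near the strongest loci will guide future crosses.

Phenotyping ordinarily follows hardening immediately, but loci mapped then may have little bearing on survival. We will instead gather uninjured leaves in February, after sustained frost and before growth restarts.

The mapped traits will be trapping, A = Fo(Fm − Fo)/Fm, electron transport, Fo(Fm − FJ)/Fm, and reaction-center density, A(FJ − Fo)/[4(F300 − Fo)]. Mapping will proceed only if their line means all correlate negatively with dissipation, Fo²/Fm. Other patterns will trigger later collection. Because this criterion is provisional, regrowth tests of lines carrying contrasting alleles will precede marker use.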